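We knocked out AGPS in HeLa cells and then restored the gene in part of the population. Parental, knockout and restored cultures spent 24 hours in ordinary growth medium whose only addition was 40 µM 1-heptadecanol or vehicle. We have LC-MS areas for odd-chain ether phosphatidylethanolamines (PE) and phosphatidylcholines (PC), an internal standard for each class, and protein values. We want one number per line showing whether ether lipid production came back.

Heptadecanol enters new ether lipids through AGPS and gives them an odd-numbered chain. Each measured peak therefore contains existing background plus newly made lipid, scaled by sample size, recovery and instrument response.

First correct the scaling for each species:

A = (peak area / class standard area) × standard amount / mg protein.

Vehicle cultures contain only background, so net incorporation is S = A(heptadecanol) − A(vehicle).

Adding these values is reasonable when PE and PC tell the same story. That fails under supplemental palmitate, which depresses labeled ether PC in normal cells and restores only ether PE in beta-oxidation mutants. Rescue must then be read from PE(O-39:7), with PC(O-37:4) reported apart.

These cultures received only label or vehicle. Without extra fatty acid, both classes reveal a synthesis defect, so the ordinary total answers the question.

Sum S over the labeled ether species, leaving out odd-chain diacyl lipids, which need no peroxisomes. Report arbitrary units. The knockout should sit near zero, and a return toward the parental total shows that production came back.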